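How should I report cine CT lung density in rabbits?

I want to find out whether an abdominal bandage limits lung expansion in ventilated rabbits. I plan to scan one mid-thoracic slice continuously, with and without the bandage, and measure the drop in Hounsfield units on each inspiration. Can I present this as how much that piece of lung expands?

Report it unadjusted as a fixed-plane change, and check the slices on either side. Breathing can replace the tissue you are viewing. In ventilated pigs, contrast-enhanced dynamic CT shows denser lung cranially halfway between carina and diaphragm, which probably damps the drop. Labs don't all agree, and rabbits may differ.

Capture three neighbouring 5 mm slices together in a few ventilated rabbits, bandaged and unbandaged. Compare their means at each breath phase and track a vessel fork. Write "probably conservative" only if density climbs cranially and the fork moves caudally.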